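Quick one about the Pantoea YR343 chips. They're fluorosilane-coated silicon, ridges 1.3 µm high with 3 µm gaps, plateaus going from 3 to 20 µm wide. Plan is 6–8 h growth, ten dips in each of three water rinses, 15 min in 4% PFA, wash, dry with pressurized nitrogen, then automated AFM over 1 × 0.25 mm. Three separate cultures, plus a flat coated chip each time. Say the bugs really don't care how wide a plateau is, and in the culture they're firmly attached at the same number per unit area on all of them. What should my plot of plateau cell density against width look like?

It should be a flat line, with the same cells per square micrometre from 3 to 20 µm, give or take counting noise. Wider plateaus will carry more cells in proportion to their area, so divide by the plateau area you actually scanned. The flat chip should sit at about the same level if cells attach to it equally well.

The step I'd think twice about is drying, since a retreating water edge can drag cells along, and water leaves a narrow ridge differently from a wide one. To tilt your plot, though, it would have to move a sizeable share of the cells on or off the plateaus, and that needs a loose population. Yours are firmly attached, thirty dips will have cleared the swimmers and weakly held cells, and the rest are fixed before they meet the nitrogen. Blowing water off a fluorosilane surface also leaves little time for the slow evaporative flow that piles material at edges. The cells will shrink and flatten somewhat, but they should stay where they attached, and any modest loss common to all widths would just lower the whole line.

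Expect the most scatter at the narrow end if you have equal numbers of ridges at each width. As a rough illustration, at five cells per 100 µm², a 250 µm length of 3 µm plateau holds about 40 cells, with counting noise of about 16%. The same length of 20 µm plateau holds 250, with noise of about 6%. Pool ridges of the same width within each chip, and assign each cell by its centre so that overhanging cells are counted consistently.

Your three cultures may differ in overall coverage, so plot them separately or normalise each to its own flat chip. Each should give a slope indistinguishable from zero.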